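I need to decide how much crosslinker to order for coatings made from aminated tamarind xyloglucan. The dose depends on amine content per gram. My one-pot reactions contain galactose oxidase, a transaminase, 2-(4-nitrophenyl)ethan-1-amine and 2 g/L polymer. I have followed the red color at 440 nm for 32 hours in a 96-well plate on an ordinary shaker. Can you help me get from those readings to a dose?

Your present readings cannot support a dose. The color comes from a precipitate, and its opaque suspension produces errors of unknown direction and size. Rerun the assay so that the solid forms a transparent layer on the seal.

1. Set up four 200 µL replicates with your polymer and oxidation components. Begin with 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL transaminase in 50 mM HEPES, pH 7.5. Include blanks and 0.1–1.0 mM pyruvate standards.
2. Close all wells firmly with optically clear adhesive PCR film, checked for leakage and linearity, and measure the baseline.
3. **Shake the plate upside down** at 37 °C and 600 rpm, with liquid contacting the adhesive.
4. Whenever a measurement is due, turn it upright, average nine positions per well at 440 nm, and invert it again. **Leave the original film on throughout.** Replacing it loses deposited color and would make you order too little.
5. Let the standards finish, which takes about 24 hours, and confirm depletion by HPLC if possible. Fit their line and calculate product (mM) = (blank-corrected absorbance − intercept) / slope. Above 1.0 mM, repeat with less volume per well and recalibrate.
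6. After the last measurement, peel off the film, rinse it with water and mount it on a clean plate. Read it and the leftover liquid separately, because gelled polymer can trap color. If much remains behind, lower the oxidase stepwise until yield begins to fall.
7. Divide product in mM by 2 g/L to estimate mmol of amine per gram. For a crosslinker that consumes two amines, the stoichiometric dose in mmol is half that value multiplied by the grams of polymer.

This assay measures donor consumption, and independent evidence for its accuracy on polymers is thin. Analyze the amine content of your purified product directly before placing a large order.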